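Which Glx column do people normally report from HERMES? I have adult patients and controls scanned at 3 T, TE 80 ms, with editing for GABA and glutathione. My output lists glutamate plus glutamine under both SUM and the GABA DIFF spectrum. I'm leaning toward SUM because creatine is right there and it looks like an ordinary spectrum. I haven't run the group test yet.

A quick test on SUM could bury a real effect in scatter, or report a linewidth difference between your groups as a Glx difference. SUM avoids subtraction, but DIFF is built from just as many transients, and in adults SUM Glx typically has a coefficient of variation about half as large again.

Commit to DIFF now and show SUM separately as a sensitivity analysis. With group labels hidden, work out SD/mean and the correlation with linewidth for each column, split by region and scanner. Do run this check, since other labs' findings are mixed and your pipeline may behave differently. Look at frequency drift too, because it changes how much Glx appears in DIFF. Then compare the groups' spectral quality and test Glx with linewidth and scanner as covariates.

Describe the result as exploratory, particularly for a thalamic voxel. DIFF being steadier doesn't make it accurate. Neither column reliably identifies the same high and low individuals as short-TE PRESS, and no scaling factor repairs that. If Glx is central to your question, acquire PRESS in the same voxel.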